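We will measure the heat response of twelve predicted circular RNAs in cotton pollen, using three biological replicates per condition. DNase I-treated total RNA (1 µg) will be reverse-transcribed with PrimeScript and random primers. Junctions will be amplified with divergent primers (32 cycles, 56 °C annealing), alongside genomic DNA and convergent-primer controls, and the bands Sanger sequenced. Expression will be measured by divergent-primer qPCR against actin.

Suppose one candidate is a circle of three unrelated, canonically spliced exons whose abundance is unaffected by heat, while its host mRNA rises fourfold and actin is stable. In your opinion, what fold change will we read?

Your divergent primers report any cDNA in which the end of the last exon is joined to the start of the first. Ordinary host mRNA has no such join, so its fourfold rise matters only if something creates one.

The obvious candidate is template switching during reverse transcription or PCR. That signal would follow the host, and with no circle at all you would see a weak product rising roughly fourfold. However, switching is favoured by repeated or similar sequences, and three unrelated exons give it little opportunity to recreate an exact splice junction. If artefact supplied a tenth of your control signal, you would read 1.3-fold, and it would need to supply a third to give twofold. With a real circle present, I would expect far less. Your sequencing should show a clean join at the canonical splice sites, while the DNase treatment and genomic control address a DNA source.

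Reverse transcriptase can also travel around a circle repeatedly, making several junction copies per molecule. That can inflate absolute abundance, but the same circle is copied in the same way in both conditions, so the factor cancels in your ratio.

You should read a fold change of about 1, with a ΔΔCt near zero against actin. Convergent primers within those exons will see both forms and rise by up to fourfold. RNase R resistance would add support for circularity across your twelve candidates, but I would not expect it to alter this result.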